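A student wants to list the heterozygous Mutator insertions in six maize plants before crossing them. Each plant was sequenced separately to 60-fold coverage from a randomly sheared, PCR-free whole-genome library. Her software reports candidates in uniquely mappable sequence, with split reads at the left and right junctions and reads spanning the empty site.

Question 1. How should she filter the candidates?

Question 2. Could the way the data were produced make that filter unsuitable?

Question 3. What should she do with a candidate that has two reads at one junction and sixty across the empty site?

Answer 1. She should require both junctions, the nine-base target-site duplication, and support consistent with about half the chromosomes carrying the insertion. To estimate that fraction, she can divide the mean of the two junction counts by that mean plus the empty-site count, allowing for sampling noise and some alignment loss.

Answer 2. It suits these data. Such a filter fails when junctions are amplified by many PCR cycles from the transposon end. Efficiency differences then compound, leaving real insertions weak or one-ended, and calls must rest on detection in independently sampled tissues. Her libraries are PCR-free, so that compounding never occurred. At 60-fold coverage in mappable sequence, each junction of a heterozygous insertion should receive roughly a few tens of reads, and counts are a fair guide to dosage.

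Answer 3. She should leave it off the list. Its support is far below what a heterozygote would give, and it is more likely an artifact or a small somatic sector. She can plan her crosses around the candidates that pass.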